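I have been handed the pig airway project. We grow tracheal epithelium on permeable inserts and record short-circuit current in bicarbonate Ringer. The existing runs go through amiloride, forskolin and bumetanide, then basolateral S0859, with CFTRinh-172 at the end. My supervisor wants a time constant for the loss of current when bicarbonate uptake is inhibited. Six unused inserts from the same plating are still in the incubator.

First I need to see what S0859 does without CFTR. The spare inserts will get amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle. In human bronchial cultures, S0859 causes a brief rise that survives CFTR block and is inhibited by CaCCinh-A01, suggesting calcium-activated chloride channels. If pig cells share it, fitting from addition would distort τ.

I will note how long any rise lasts and where the trace settles. I can subtract the baseline-corrected control, as an approximation, only if it returns to baseline. In pig cultures S0859 can lower current even without CFTR, and subtracting that fall would erase real inhibition.

In that case I will start after any rise has ended and fit I(t) = I∞ + A·exp(−t/τ), with final plateau I∞ and amplitude A. Apical CaCCinh-A01 is an alternative, provided I confirm that it removes the rise and spares the forskolin-stimulated current.

My τ should hold when the window starts later, and it is only apparent, since it includes drug access. If a rise hides most of the decline, I will report plateau inhibition alone.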